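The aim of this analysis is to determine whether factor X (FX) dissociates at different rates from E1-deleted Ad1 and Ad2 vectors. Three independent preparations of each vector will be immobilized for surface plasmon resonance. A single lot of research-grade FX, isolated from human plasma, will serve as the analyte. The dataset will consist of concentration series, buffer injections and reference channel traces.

The lot will be qualified on each vector before rates are compared. Plasma-derived FX can compromise measurements on certain adenovirus types, and replicating the vector preparations would not remove such an error. Its magnitude and direction are not established.

One aliquot will receive the factor Xa inhibitor GGACK (125 µM final) for 30 minutes on ice. A second will be mock-treated, because this precaution has not been shown to preserve binding and its benefit is unquantified. After separate dialysis at 4°C and concentration measurement at 280 nm, each will undergo repeated injections on fresh Ad1 and Ad2 surfaces.

Kinetic runs will use four concentrations, one duplicated, at 50 µL/min. Double-referenced curves will be fitted globally to a 1:1 model, with no constants reported for poor fits.

If the aliquots yield stable, equivalent responses, we will accept the lot. Stable but unequal responses will be reported as inconclusive. Irregular responses from both will prompt checks of residual protease activity, aggregation and the surface. If only the treated aliquot is satisfactory, we will use treated FX for both vectors and repeat any comparison made without it.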